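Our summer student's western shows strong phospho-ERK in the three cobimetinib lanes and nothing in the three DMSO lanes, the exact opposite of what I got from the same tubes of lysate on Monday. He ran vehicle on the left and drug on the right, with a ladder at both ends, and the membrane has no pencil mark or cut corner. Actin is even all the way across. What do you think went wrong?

He almost certainly has the membrane flipped left to right. With three lanes per group, a ladder at each end and no orientation mark, a mirror image looks perfectly plausible, and even actin looks the same either way. Turning the gel over while building the transfer sandwich would do it, as would imaging the membrane from the other side. The same lysates gave the expected result on Monday, and storage won't have put phosphate back on ERK in only the treated tubes.

The other realistic possibility is that he swapped the groups while preparing or loading his aliquots. To tell these apart, look for anything asymmetric, such as unequal ladder volumes, an empty lane or a nick visible in both gel and membrane photos. Check the raw imager file too, in case it was mirrored on export. Reprobing for phospho-RSK won't settle it, because that would look reversed after either mistake.

If there is no landmark, have him rerun the original tubes after you check the labels together. Load the same amount as Monday, with a ladder on the left only and an asymmetric order, such as DMSO, DMSO, drug, DMSO, drug, drug, followed by an empty lane and one more DMSO. Probe for phospho-ERK and total ERK. I'd expect it to match your blot. If it is still reversed with the orientation certain, suspect that the tubes were relabelled or mixed up since Monday, and make fresh lysates.

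I wouldn't flip the existing image and use it, because the only evidence for its orientation would be the result you expected. For future blots, have him cut the gel corner by lane 1, pencil the matching corner on the protein side of the membrane, and photograph the Ponceau stain. It's also worth telling him that clean bands and even actin mean he did the hard parts well.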